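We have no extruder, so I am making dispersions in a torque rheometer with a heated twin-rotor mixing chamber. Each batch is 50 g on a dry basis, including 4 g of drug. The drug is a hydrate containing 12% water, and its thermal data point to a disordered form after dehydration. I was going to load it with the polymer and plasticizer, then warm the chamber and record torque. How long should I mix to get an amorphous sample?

Settle when the drug goes in before you settle the mixing time. During your warm-up, it could dehydrate and crystallize again while the polymer is still solid, losing the advantage of the hydrate.

Melt the 46 g of polymer and plasticizer alone. Cool the chamber until a probe in the melt reads within your batch's dehydration range and below its recrystallization onset. The carrier must remain workable, at something like 1,000–10,000 Pa·s, so watch the torque and revise the plasticizer share if necessary.

Weigh out dry drug mass / (1 − water fraction), which is 4 / 0.88 = 4.55 g, and keep it fully hydrated and away from the warm instrument. Add it with the rotors already kneading hard. Take a first sample after about a minute and others afterward, checking that shear has not overheated the melt.

This sequence is adapted from limited twin-screw experience, and your rotors may mix less intensively. Prepare a matching batch with 4 g of anhydrous drug, and let polarized light microscopy show whether the hydrate helps and when the crystals disappear.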